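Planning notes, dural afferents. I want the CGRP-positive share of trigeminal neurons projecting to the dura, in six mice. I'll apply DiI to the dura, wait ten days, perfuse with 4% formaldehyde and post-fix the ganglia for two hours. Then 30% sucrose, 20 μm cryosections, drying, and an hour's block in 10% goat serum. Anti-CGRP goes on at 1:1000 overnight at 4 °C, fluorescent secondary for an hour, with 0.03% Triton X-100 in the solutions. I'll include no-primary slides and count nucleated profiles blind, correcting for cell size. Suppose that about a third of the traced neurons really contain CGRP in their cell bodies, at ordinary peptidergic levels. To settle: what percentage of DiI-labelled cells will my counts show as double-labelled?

My first question is whether 0.03% Triton lets the antibody reach CGRP, since it is a tenth of a common working concentration. It is still roughly 0.5 mM, about twice the critical micelle concentration. The tissue has also been frozen, cut and dried, and 20 µm sections slice open many of the somata. With light fixation and an overnight primary incubation, access should be adequate. To turn a third into a fifth, I would have to miss 40% of the positive cells, which seems unlikely at ordinary peptidergic levels.

The opposite worry is that detergent extracts DiI, which is lipophilic and is not fixed by formaldehyde. That is a good reason to keep Triton this low. I would expect some dimming, but ten days of transport should leave recognisable label in the somata. Losing a few faint cells reduces the number counted, and changes the percentage only if the loss is tied to CGRP status. Even losing a fifth of the positive cells and none of the negatives would only move 33% to about 29%. Dye spreading into neighbours should also be limited with aqueous mounting and prompt imaging.

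With nucleated profiles counted and the size correction handling the overrepresentation of larger cells, I expect about a third of the DiI-labelled cells to be double-labelled, roughly 30 to 35%, with some scatter between mice. I would keep the detergent concentration as planned.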